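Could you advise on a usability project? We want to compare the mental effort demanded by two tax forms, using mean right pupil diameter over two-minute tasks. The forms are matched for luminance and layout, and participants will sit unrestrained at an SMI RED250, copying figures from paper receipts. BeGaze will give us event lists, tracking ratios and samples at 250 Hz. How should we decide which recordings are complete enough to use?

Screen brightness is the usual worry when comparing pupils across designs, but your luminance matching covers that. I'd think more about the long interruptions built into the task, and how the software will classify them. If a harmless category has no upper bound, real losses can land in it, and any summary that forgives the category will hide them.

Your participants will look down at receipts, and the tracker may lose their eyes for many seconds. SMI apparently allows a blink to last any length of time, and doesn't deduct blinks from the tracking ratio. Even at 98%, more than a third of one eye's signal can be absent. If one form sends people to the receipts more often, you could compare a whole task with fragments while believing both complete.

Use the ratio only to discard obvious failures. Then take the unsmoothed right-eye samples, count those with a positive diameter and no blink label, and divide by the 30,000 expected. Judge completeness on that coverage, and also drop tasks containing a blink over 5,000 ms, adjusting this limit once you see your own durations. Report exclusions and the median and minimum measured seconds for each form.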